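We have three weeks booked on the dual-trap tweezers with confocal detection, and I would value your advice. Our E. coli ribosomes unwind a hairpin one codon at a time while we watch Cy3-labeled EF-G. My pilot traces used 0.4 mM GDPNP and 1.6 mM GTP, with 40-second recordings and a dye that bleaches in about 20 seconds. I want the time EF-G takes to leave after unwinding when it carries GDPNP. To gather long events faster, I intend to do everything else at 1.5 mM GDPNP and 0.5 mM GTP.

That change is likely to alter the very time you want to measure. The kinetics suggest that EF-G stays on the ribosome while GDPNP slowly dissociates, then either binds GTP and finishes or binds analog and waits again. This has not been seen directly, but you can test its prediction by making the booking a titration.

First, budget for longer stalls. A rough, unvalidated guide is τ ≈ τ0(1 + aR), where R is analog:GTP, τ0 is the inverse of the analog's off-rate, and a is its capture efficiency relative to GTP. Taking a = 1, going from R = 0.25 to 3 roughly triples the dwell. Plan for sixfold.

Second, dim the excitation. Since 1/τobserved = 1/τ + 1/τbleach, your dye would make a 20-second stall look like 10 seconds and hide much of the increase. Aim for bleaching ten times slower than the longest dwell, or correct with that equation. Extend recordings to several minutes and censor events that are cut off.

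Third, use ratios of 1:4, 1:1 and 3:1, plus GTP alone, all at 2 mM total.

Fourth, keep the visits that coincide with unwinding, and time them from the step to departure. Visits without a step remain brief and would dilute the slow population.

Fifth, fit p(t) = (f/τslow)exp(−t/τslow) + ((1−f)/τfast)exp(−t/τfast) by maximum likelihood, one condition at a time. Sharing τslow would erase the effect you are testing.

Sixth, plot τslow and the slow fraction f against R with confidence intervals. An increase confined to f fits EF-G leaving with its analog. An increase in both supports exchange, so state the ratio beside every release time. Confirm that fluorescence is continuous, because dark gaps could mean a new EF-G arrived.

Finally, pick your working mixture by counting complete long events per recording. Longer stalls and bleaching may cancel the advantage of 3:1.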